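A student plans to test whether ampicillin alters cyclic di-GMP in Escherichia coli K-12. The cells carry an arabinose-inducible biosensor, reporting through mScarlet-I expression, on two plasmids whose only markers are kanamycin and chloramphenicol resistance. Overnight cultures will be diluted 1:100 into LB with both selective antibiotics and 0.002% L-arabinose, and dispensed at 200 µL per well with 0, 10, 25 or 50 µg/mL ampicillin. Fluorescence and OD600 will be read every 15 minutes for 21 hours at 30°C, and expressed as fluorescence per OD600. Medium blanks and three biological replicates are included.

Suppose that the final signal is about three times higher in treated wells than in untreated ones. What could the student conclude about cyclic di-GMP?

Let's imagine that we report a threefold rise in cyclic di-GMP and it proves wrong, despite clean blanks and agreeing replicates. Working backwards, our number is a ratio, so it could triple simply because OD600 fell to a third. Neither blanks nor replicates tell us whether that density still represents intact, working cells.

Could slower growth alone mislead us? At roughly 0.1–0.5 µg/mL ampicillin, we would expect little growth inhibition and hardly a threefold distortion. But we are adding 10–50 µg/mL, and the inhibitory concentration for K-12 is roughly 2–8 µg/mL. Our plasmids confer only kanamycin and chloramphenicol resistance, so neither protects the cells.

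Now let's follow a treated well. We dilute the cells into fresh LB, they start growing, and ampicillin blocks cross-linking of their walls. At 10 µg/mL they may filament for a while before lysing, and at the higher doses we expect extensive lysis within the first few hours. Turbidity collapses or never rises much above the blank. Meanwhile, mScarlet-I carried over from the overnight culture or made before lysis is stable, and the reader detects it inside or outside cells. At 21 hours we are dividing leftover fluorescence, plus any blank error, by a tiny density and comparing that with a dense living culture. This can easily produce a threefold difference, and at these doses lysis is the expected outcome.

So we can conclude nothing about cyclic di-GMP from this result, which most likely reflects killing and a collapsed denominator. We should inspect the raw OD600 and fluorescence curves separately, and could confirm lysis through viable counts and supernatant fluorescence. Then we should measure the inhibitory concentration under these conditions and repeat well below it, starting around 0.1–0.5 µg/mL, using doses at which growth matches the untreated control.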